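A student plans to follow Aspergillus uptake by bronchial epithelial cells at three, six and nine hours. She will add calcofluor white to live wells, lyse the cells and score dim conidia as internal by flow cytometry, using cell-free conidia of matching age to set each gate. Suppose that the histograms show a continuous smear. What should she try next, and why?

Model answer: The assay classifies living things by their failure to show a marker, in conditions that the controls never experience. Such conditions can themselves suppress a marker. In fly larvae, for example, cells far into death lose a stress reporter, probably through the death process itself, and appear never to have responded.

Here the affected cells are the conidia, whose metabolism the epithelium suppresses without engulfing them. Arrested germination probably reduces their stainable wall carbohydrate. Any gate drawn from cell-free samples therefore risks greatly exaggerating uptake.

Since conidia can be dim while still outside, she should locate them directly. She should prelabel them all, fix at each time point, and stain host membranes for 30 minutes with 5 µg/mL fluorescent wheat germ agglutinin. In confocal z-stacks spanning the cells, only conidia entirely within the boundary count as internal. From 100–200 conidia per well, she should report 100 × internal / (internal + surface-bound).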